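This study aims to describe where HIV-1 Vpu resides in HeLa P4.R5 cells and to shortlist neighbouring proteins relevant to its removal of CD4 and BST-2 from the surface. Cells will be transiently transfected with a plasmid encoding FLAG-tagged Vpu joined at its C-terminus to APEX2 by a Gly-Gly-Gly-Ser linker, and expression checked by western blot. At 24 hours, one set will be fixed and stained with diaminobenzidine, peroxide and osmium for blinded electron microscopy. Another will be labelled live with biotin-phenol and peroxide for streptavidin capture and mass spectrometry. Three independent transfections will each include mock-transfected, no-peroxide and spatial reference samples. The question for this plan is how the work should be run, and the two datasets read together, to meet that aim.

Let's start with what makes each signal. Both the dark deposit and the biotin label report active APEX2, whether or not the attached Vpu works. Osmium also darkens ordinary membranes, and some proteins naturally carry biotin, but our mock and no-peroxide samples cover those backgrounds.

Now imagine the fusion did nothing to CD4 or BST-2. We could still get a good western blot, stained membranes and a reproducible protein list. The two datasets would even agree, because they share the same enzyme. APEX2 is about 27 kDa against roughly 9 kDa for Vpu, and it sits on the tail that recruits β-TrCP and trafficking adaptors. Vpu often tolerates C-terminal tags, so complete inactivation seems unlikely, but partial weakening is plausible and overexpression could conceal it. Fusion accumulating in the ER could then dominate both readouts.

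We also need to ask what a working Vpu would hide. It sends its targets for degradation, so relevant proteins may be scarce by 24 hours, while abundant bystanders on the same membranes label well. Absence from our list therefore cannot exclude a target.

Before either main experiment, we should measure surface CD4 and BST-2 by flow cytometry in transfected cells, comparing the fusion with Vpu lacking APEX2 and with empty vector across several doses. We then use the lowest expression that gives clear downregulation, confirm that the fusion is intact, and compare its localisation with that of Vpu-FLAG. If it is much weaker, we redesign the linker or report that limitation. Our spatial reference should face the cytosol on similar membranes, and an S52,56N fusion can help recover degraded targets, provided we allow for its altered distribution. Finally, we use microscopy to identify the compartments and proteomics to shortlist proteins enriched within them, then test those candidates by knockdown with untagged Vpu.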